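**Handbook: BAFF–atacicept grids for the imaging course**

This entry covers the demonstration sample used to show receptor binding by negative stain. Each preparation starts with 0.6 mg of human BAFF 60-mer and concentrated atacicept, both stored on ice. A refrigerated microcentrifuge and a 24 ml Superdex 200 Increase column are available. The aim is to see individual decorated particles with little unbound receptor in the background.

The detail that matters is a bivalent receptor meeting a highly multivalent ligand on ice. This pair precipitates almost totally when cold, so loading the usual cleared supernatant loses the complex.

1. Combine the BAFF with 6.3 mg atacicept in about 200 µl of 20 mM HEPES pH 8.2, 130 mM NaCl. This supplies roughly 2.5 dimers per subunit.
2. Chill and rewarm a drop. Clearing distinguishes reversible precipitation from permanent crosslinking.
3. If it clears, ice the batch for an hour and spin briefly at 4°C. **Save the pellet, because it is your product.** Check the supernatant for BAFF before disposal.
4. Dissolve the pellet in the same buffer at room temperature, which frees intact particles.
5. Run the column at 0.6 ml/min and take the early peak. Keep all equipment, buffer and fractions at room temperature, since chilling brings the precipitate back.
6. Verify both proteins by SDS-PAGE, then stain at 20 µg/ml with 2% uranyl formate. This procedure has had little replication and aggregates also elute early, so look for 340 Å particles against 220 Å bare controls.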